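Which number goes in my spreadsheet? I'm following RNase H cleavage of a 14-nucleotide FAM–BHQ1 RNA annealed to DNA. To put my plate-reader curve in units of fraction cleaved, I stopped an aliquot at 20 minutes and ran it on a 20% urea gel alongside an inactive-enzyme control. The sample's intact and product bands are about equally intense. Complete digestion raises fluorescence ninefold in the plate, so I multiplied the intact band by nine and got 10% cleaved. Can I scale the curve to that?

Not yet, because 10% could be several times too low. Your ninefold figure belongs to the probe in solution. On a denaturing gel, BHQ1 can lose so much quenching that intact RNA glows more than half as strongly as the same amount of product. The suspected reason is chemical damage to the quencher, so calculating a factor from FRET distance won't help either.

Run your aliquot again beside equimolar uncut and completely cut probe, and scan it unstained. After background subtraction, divide the cut standard's intensity by the uncut standard's. Call that f. Your fraction cleaved is product/(product + f × intact). If f were 1.5, for example, your equal bands would mean 40% cleavage. There is too little evidence to recommend a universal value, so do measure it.

Next, subtract the inactive-enzyme trace from your plate curve, divide by the resulting 20-minute value, and multiply by the gel fraction. As a check, product + f × intact should come out the same in equally loaded early and late samples.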